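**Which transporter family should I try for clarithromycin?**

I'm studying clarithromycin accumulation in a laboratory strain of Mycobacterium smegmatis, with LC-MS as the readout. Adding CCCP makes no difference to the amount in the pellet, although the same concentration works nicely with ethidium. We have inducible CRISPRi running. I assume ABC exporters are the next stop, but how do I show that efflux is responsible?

**Best answer:** That result doesn't single out ABC exporters. A proton-driven pump may go undetected even when the dye control works. This is sparsely documented, but you can test it. Use CRISPRi against several families, and split each culture into live and paraformaldehyde-fixed portions. Within each, divide clarithromycin accumulation after knockdown by accumulation without it. Fixed cells cannot pump, so ratios exceeding one in both suggest leakiness, while a live-only excess suggests export. Then compare guide-resistant wild-type and inactive transporters at matched expression. Only wild type should rescue. Score drug levels, since inactive protein can partly rescue growth.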